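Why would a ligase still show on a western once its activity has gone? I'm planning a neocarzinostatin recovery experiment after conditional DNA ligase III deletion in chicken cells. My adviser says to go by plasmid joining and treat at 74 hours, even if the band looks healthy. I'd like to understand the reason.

The cause is unsettled. What happens in these cells is that extracts stop joining DNA by days 2 to 3, with the band only starting to weaken. Waiting longer brings apoptosis, from about day 4.

Experience differs across labs, so split your day 0, 2 and 3 extracts between a blot and a linear-plasmid ligation assay, with day 0 dilutions for scale. Expect joining to disappear first and purified ligase to bring it back. With that confirmed, treat at 74 hours and complete your recovery samples by 84.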